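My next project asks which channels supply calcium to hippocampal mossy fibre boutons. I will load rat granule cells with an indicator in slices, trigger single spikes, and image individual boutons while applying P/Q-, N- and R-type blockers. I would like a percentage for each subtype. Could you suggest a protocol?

Record the bouton's own spike, comparing height and width before and after each drug, with vehicle controls. Lost calcium approximates a channel's share only if the drug is selective and that waveform stays put. In proximal apical dendrites of mouse layer-5 neurons, this fails: N-type block broadens the spike and actually raises calcium, while combined ML218 and NNC 55-0396 lowers spike height along with calcium. Results vary across labs and preparations, so boutons may behave differently. Assign percentages to subtypes whose blockers meet both conditions, and label the rest drug-sensitive fractions.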